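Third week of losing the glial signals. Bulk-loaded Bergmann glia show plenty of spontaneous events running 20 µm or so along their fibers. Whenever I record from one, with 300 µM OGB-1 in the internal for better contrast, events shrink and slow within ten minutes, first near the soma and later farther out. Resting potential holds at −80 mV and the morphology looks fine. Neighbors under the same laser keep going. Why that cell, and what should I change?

Your indicator is most likely buffering the events away. OGB-1 binds calcium tightly, and 300 µM is enough to shrink and slow transients and blunt regenerative release. The effect spreads outward as dye diffuses from the pipette, sparing the neighbors.

Drop to about 50 µM OGB-1 or try 100 µM of the lower-affinity Fluo-5F, and omit any EGTA or BAPTA. For contrast, add 20 to 50 µM Alexa Fluor 594.

The other candidate is whole-cell washout, which also starts at the soma. To separate them, patch a bulk-loaded cell with Alexa as the only dye. If events persist, it was buffering. If they fade despite adequate green fluorescence, use smaller pipettes with fresh 4 mM MgATP and 0.4 mM GTP, or switch to perforated patch.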